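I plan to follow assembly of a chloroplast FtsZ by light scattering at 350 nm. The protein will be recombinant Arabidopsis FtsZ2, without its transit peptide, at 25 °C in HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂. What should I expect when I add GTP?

You are putting a plastid protein into a buffer of the kind developed for its bacterial relatives. Related proteins don't always stay soluble under the same conditions, and clumps scatter light just as filaments do. The moss Physcomitrella is a case in point: for unknown reasons, its FtsZ1-2 and FtsZ2-1 aggregate at neutral pH, and are assayed in sodium-free glycine at pH 10.

That difficulty needs a protein that can't tolerate the conventional recipe, however, and yours comes from Arabidopsis, whose FtsZs are known to work in it. Expect a steady baseline, then a rise in scattering as GTP drives assembly. Go ahead at pH 7.5, and leave the alkaline buffer to the moss proteins.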